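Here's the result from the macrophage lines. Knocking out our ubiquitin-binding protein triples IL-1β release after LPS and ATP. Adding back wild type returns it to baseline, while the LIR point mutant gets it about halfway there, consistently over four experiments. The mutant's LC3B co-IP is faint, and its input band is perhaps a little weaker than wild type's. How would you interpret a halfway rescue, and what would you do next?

My best bet is that the LIR contributes to suppressing IL-1β, but your mutant retains some activity. A faint co-IP can represent useful binding in cells, especially if the protein clusters on ubiquitinated cargo, and even a double alanine mutant can lose LC3B while keeping other ATG8s. Next likeliest is a second, LIR-independent function, such as restraining NF-κB during priming. Lower expression could also explain the gap, and I'd exclude that first because it would undermine any claim about the LIR.

Run the mutant lysate against a twofold dilution series of wild type, alongside parental cells. If levels differ, sort for matched expression or titrate an inducible construct. If wild type still rescues fully at the mutant's level, the defect is real. Check the percentage of expressing cells too, since a mixed pool can give a very reproducible half rescue.

Meanwhile, use your existing lines to separate priming from activation. Measure pro-IL-1β, NLRP3 and secreted TNF after three to four hours of LPS alone, then caspase-1 cleavage and LDH release after ATP. If the mutant corrects priming but leaves caspase-1 activation high, you probably have two separable functions.

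I'd then make a mutant with both core LIR positions changed to alanine, if yours isn't already, plus a ubiquitin-binding mutant and the combination. If the LIR lies outside a folded domain, also make a deletion of about ten residues covering the core and its C-terminal flank, which may sustain binding. Check binding to all six ATG8s, normalised to input and the amount of bait recovered. If a stronger LIR mutant behaves like the knockout, with normal expression, localisation and ubiquitin binding, residual binding was probably the explanation. If it stays halfway with binding to all six gone, the remainder is probably LIR-independent, and the combined mutant will show whether it needs ubiquitin recognition.

Should that remain ambiguous, compare wild type and mutant after deleting ATG7 or ATG16L1. Their difference should disappear if the LIR acts through lipidated ATG8s. Losing autophagy raises IL-1β by itself, so use a submaximal ATP dose or shorter pulse to avoid a ceiling. A half rescue that survives these checks is a perfectly good result, showing that the LIR is required for full suppression.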